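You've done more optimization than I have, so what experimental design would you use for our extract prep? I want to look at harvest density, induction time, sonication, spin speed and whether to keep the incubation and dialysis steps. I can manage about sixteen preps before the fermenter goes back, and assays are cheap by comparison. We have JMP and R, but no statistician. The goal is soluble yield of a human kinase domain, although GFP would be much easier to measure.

I'd use a split-plot design, because only harvest density and induction time need separate fermentations. Freeze each cell paste in portions, and you can test the other four factors even after the fermenter has gone.

I'd spend the sixteen runs like this:

- Use eight for the four combinations of harvest density and induction time, each grown twice in random order. Try OD600 2 and 4, with induction 60 or 120 minutes before expected harvest, adjusted to your current protocol.
- Use two at the midpoint, one early and one late, to check for curvature and drift.
- Keep six for following up trends, confirming the winner against your current method and banking paste.

Make four small extracts from each of the first ten pastes, varying sonication energy (half, one or two times your usual dose), spin (12,000 or 30,000 × g), incubation (none, or 60 minutes at 37°C and a respin) and dialysis (none or three hours). Keep the sonication volume fixed.

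In JMP Custom Design, mark the two growth factors as hard to change and request ten whole plots and forty runs, with main effects, two-factor interactions and a quadratic term for energy, checking that it includes your midpoints. Analyse log yield with the REML model it supplies. Average replicate wells first, since they aren't independent preps. Look at the interaction between energy and incubation, because incubation can restore activity to over-sonicated extract yet do nothing, or cost yield, at the optimal dose.

If sixteen finished extracts is your real limit, cross the three energies with incubation or none and two harvest densities, and save four for confirmation. A twelve-run Plackett-Burman screen would cover all six factors and find large effects, but won't resolve interactions.

Optimize on the kinase, because GFP folds easily and may favour the wrong extract. A small split-luciferase tag such as HiBiT, read in the supernatant after spinning, makes this a plate assay. Keep GFP as a health check and verify the winners by blot or small-scale purification.

Assay every extract in triplicate at three or four magnesium concentrations, with a reference extract on each plate, and compare each at its optimum. Drop incubation or dialysis unless it clearly earns its time at the sonication energy you choose.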